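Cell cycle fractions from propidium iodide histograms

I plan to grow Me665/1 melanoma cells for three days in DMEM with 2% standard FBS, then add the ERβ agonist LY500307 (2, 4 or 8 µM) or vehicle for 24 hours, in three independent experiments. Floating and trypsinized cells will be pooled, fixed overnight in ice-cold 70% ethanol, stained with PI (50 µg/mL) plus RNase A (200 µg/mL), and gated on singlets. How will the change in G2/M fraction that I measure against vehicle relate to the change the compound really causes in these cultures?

The quantity to follow is the proportion of cells with 4N DNA, beginning in the dish. Serum estrogens could occupy ERβ before the agonist arrives. However, standard FBS contains roughly tens of picograms of estradiol per millilitre, giving around a picomolar to a few picomolar at 2%. That is well below the receptor's dissociation constant of a few hundred picomolar, and negligible beside micromolar agonist. The vehicle cultures also receive the same serum, so its hormones are part of the shared baseline.

At harvest, the main opportunity for selective loss is that mitotic and dying cells detach easily. Discarding the medium could remove much of an arrested population, but pooling floating and trypsinized cells retains it. Ethanol then preserves their genomic DNA, RNase removes the competing RNA signal, and PI at 50 µg/mL is ample at ordinary cell densities. Singlet gating removes G1 doublets that would otherwise count as 4N, provided that the gate accommodates enlarged treated cells.

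The remaining route out of the peak is apoptosis. An arrested cell that fragments its DNA can lose some during washing and appear in the S or sub-G1 region. As a rough illustration, if a true G2/M fraction of 40% lost a tenth of its cells this way, it would read about 36–38%, leaving a rise from 15% obvious. Erasing that rise would require extensive fragmentation within 24 hours, which would show as conspicuous sub-G1 material and smeared peaks.

The measured difference from vehicle should therefore track the real change in these cultures in both direction and approximate size, with perhaps slight underestimation at a dose that causes appreciable death. Sub-G1 events should be reported separately and the phases fitted among intact singlets. The result describes accumulation of 4N cells, without distinguishing G2 from mitosis or mitotic slippage, or establishing that ERβ mediates the effect.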